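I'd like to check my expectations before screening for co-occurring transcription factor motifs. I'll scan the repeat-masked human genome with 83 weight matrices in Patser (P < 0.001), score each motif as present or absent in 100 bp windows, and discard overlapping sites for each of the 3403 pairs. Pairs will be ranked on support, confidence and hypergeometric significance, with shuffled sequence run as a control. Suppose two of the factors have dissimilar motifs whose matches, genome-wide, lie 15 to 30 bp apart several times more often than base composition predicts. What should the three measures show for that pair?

I'd expect support and confidence above chance, with a very small hypergeometric P-value. At your threshold, scanning both strands puts each motif in roughly 18% of windows, so chance support is about 3% and chance confidence about 18%. Spacings of 15 to 30 bp account for roughly a quarter of chance pairings within a window. Enriching those fourfold might therefore lift support to around 5% and confidence to 25–30%. Across more than ten million windows, that is overwhelmingly significant.

Could the window size make or break this? Boundaries will split only about a quarter to a third of such pairs. A somewhat smaller window would split more, and a 200 bp window would add chance pairings, but both comfortably span the spacing and would retain a clear excess. Dissimilar motifs that far apart should also lose little to the overlap filter.

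So your expectation holds. The pair should show raised support, raised confidence in both directions and significance far beyond the correction for 3403 tests, with the excess disappearing in shuffled sequence.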